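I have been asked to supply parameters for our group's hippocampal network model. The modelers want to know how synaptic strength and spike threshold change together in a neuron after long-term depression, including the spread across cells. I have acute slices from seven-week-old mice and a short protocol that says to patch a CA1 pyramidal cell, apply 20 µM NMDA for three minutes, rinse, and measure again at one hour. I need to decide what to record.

The spread I report will describe only cells that last the hour, so the rinse matters most. After plain washout, some neurons depolarize and never recover. NMDA probably remains in the tissue while depolarization removes the magnesium block, keeping current flowing. If I drop those cells, the model may be built from unusually resistant neurons. I should stop the stimulus with the antagonist APV.

I will make carbogenated artificial cerebrospinal fluid (ACSF) with, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate. After a baseline at 32°C and 3 mL/min, I will give 20 µM NMDA for three minutes, go straight to 100 µM APV for five minutes, and finish in ACSF. Both drugs go in that same solution. I need a third line, primed and matched for delay, so that APV arrives just as NMDA delivery stops.

Threshold needs its own care. It can rise, and the spike upstroke can slow, simply from an hour of recording. I will therefore run equally long controls with only the APV step and give the modelers the difference between the groups' changes. Keeping APV present throughout induction in other cells should prevent depression and confirm specificity.

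I expect roughly four minutes of firing, then a stable return to near resting potential. APV alone should not shift that potential. Evoked currents should be down by about 30% at an hour, with only slight loss in controls, and recovered cells may fire less during long current steps. I cannot interpret NMDA receptor responses until the APV clears.

I have no measured failure rate for plain washout, nor separate benefits for APV, magnesium and ascorbate, so my pilot will tally unrecovered cells by group. Continued losses will send me to check APV arrival time, while missing depression will make me look for early arrival or carryover.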